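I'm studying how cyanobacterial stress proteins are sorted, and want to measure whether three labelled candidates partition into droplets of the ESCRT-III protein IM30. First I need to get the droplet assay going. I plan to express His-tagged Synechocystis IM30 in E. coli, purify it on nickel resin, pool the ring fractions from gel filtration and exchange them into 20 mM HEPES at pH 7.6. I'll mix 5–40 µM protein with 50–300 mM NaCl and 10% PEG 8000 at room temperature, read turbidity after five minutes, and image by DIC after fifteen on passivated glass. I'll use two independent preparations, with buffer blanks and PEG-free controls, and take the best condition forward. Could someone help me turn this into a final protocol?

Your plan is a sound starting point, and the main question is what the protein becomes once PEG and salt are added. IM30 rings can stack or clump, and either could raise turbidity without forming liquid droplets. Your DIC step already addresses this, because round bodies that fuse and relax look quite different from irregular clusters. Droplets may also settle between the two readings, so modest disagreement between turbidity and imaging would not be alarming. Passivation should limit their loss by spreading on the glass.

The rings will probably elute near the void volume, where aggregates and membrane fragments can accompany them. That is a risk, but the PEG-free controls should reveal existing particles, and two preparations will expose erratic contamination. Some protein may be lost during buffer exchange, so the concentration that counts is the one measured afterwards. What would you change if every well held clumps? Your screen varies salt and concentration but never the assembly state, so it could not tell an unsuitable starting form from an inability to condense. For IM30, the starting form matters in a way that only experiment could show, though the evidence so far is slim. Rings tend to aggregate under crowding, and droplets appear when they are taken apart first.

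Build the protocol around dissociated protein. Use light scattering and circular dichroism to choose just enough urea to break up the rings while preserving the core, expecting some loss of helicity. Begin with 50 µL of 64 µM IM30 in 4 M urea and add 50 µL of 2 M urea, 200 mM NaCl and 20% PEG 8000, both buffered, leaving 3 M urea. Read turbidity at 350 nm after five minutes and image at fifteen, beside untreated rings and your planned controls. Choose a condition giving fusing spheres in both preparations, and verify that each candidate tolerates the urea before measuring partitioning.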